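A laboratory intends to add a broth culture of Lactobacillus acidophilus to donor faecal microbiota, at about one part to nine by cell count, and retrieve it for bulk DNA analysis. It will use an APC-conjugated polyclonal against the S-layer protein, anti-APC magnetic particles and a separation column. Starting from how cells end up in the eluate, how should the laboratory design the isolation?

The column holds whatever carries enough magnetic particles, plus anything attached to it or stuck in the matrix. Write the eluted cells as T + A + B, where T is the target, A is other species travelling with it, and B is other species retained by the antibody, beads or column. Purity is T / (T + A + B).

Antibody selectivity limits only part of B and does nothing about A. A good antibody therefore cannot guarantee a clean eluate, and in this system ordinary column washing does leave other live species. Bulk analysis would count their genes as the target's.

We need a step that shrinks A + B while preserving T. It belongs before the column, so that released cells can flow away. Warm trypsin-EDTA does this, probably by digesting surface proteins that hold other species to the target. The L. acidophilus cells keep their fluorescence, and few are lost. This gives the procedure.

1. Stain with the APC antibody and wash out what has not bound.
2. Attach the anti-APC particles.
3. Wash with magnetic separation buffer for 5 minutes at 13,000 × g.
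4. Suspend the cells in 0.25% (w/v) trypsin-EDTA for 15 minutes at 37 °C. Follow this exactly, since the warmth and the removal of serum-containing buffer are parts of the treatment too.
5. Apply to the column, save the flow-through, wash and elute.

The checks follow from what each measurement sees. Cytometry counts events, and a fluorescent event need not be one target cell alone. Plating reveals live contaminants, but MRS agar misses many gut bacteria. Sequencing detects species that the other two overlook, and may show much lower purity than the roughly 95% expected by cytometry.

With faecal material, A + B falls without reaching zero. The laboratory should therefore treat every sample, run cytometry on both fractions, plate and 16S-sequence the eluate, and interpret its DNA against that measured composition.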